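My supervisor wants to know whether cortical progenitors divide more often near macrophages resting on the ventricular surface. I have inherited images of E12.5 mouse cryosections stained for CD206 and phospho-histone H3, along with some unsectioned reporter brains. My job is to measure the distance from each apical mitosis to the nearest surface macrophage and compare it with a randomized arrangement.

Every distance assumes that the macrophage is where it was in life. The progenitors are anchored in tissue, but the macrophages merely stick to its edge, and mounted cryosections let them detach and land elsewhere. That could erase a real association or create a false one. Randomizing coordinates won't recover lost neighbors, and unprotected floating sections would give me artificial gaps.

So I need new coordinates. I'll put the spare brains into agarose unopened and take vibratome slices of about 500 µm. Then comes the part I mustn't skip: each slice gets its own covering of agarose before any avoidable rinse or transfer. I'll rest a coverslip on it until it gels, remove that, and stain the enclosed tissue for CD206, ZO-1 and phospho-histone H3.

I'll measure distances along the ZO-1 surface in confocal stacks, staying away from the cut faces and within evenly labeled depths. There isn't much evidence behind this preparation yet, so I'll first overlay reporter images taken before and after staining to see whether individual cells have moved.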